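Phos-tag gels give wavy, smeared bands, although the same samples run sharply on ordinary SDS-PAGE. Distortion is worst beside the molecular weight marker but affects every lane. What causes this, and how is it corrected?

The likeliest cause is EDTA or another chelator stripping manganese or zinc from the Phos-tag. Prestained markers are notorious for this distortion, which explains the neighboring lanes. Since every lane is affected, your samples probably also contain EDTA, often from a protease inhibitor cocktail, or interfering phosphate, vanadate or high salt.

Omit the marker or use a Phos-tag-compatible one, and load equal volumes of identical buffer in every well, including empty ones. Add 1 mM manganese chloride or zinc chloride, matching the gel, to the samples, or enough to exceed their EDTA. For salt and other contaminants, precipitate with TCA or methanol/chloroform and redissolve in fresh sample buffer.

One marker-free gel will distinguish these causes. Run the same sample untreated, supplemented with metal and precipitated. If all are sharp, the marker was responsible. Rescue by metal indicates a chelator, while rescue only by precipitation indicates other contaminants.

If all still smear, cast a fresh neutral Bis-Tris gel with zinc and 25 to 50 µM Phos-tag, check that the running buffer is EDTA-free, as commercial MOPS buffers often are not, and run it slowly with cooling. Without a ladder, phosphatase-treated sample makes the best position reference.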